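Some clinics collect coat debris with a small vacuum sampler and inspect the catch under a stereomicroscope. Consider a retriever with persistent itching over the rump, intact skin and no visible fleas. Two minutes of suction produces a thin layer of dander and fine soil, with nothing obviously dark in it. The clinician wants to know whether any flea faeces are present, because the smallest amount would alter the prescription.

The catch looks clean, so any flea dirt probably amounts to a fragment or two, easily passed over even under magnification. Wetting exposes such fragments by spreading their blood into halos. Divide the dry catch equally, excluding bloody crusts. Sprinkle one portion on white blotting paper and apply three drops of water. After ten minutes of drying, knock off the debris and check for reddish rings. Examine the second portion microscopically, and report flea dirt if either is positive. Paper's advantage is known from fingertip brushings, so record both readings when using suction.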